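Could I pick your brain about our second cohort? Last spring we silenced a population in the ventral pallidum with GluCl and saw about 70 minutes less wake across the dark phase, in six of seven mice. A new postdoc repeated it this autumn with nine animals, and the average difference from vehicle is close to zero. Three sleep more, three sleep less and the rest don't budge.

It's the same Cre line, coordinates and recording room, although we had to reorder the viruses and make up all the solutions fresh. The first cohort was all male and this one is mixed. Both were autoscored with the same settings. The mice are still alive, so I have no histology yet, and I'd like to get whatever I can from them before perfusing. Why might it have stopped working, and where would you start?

My best bet is the new viruses. Standard GluCl needs both alpha and beta subunits in the same cell, so one weak or incorrect prep abolishes silencing. Compare constructs, serotypes, titres and mixing ratio with the spring records. Next comes the ivermectin, which precipitates readily in water and could have been unevenly dosed. Recheck the dilution too, since halving a working dose of 5 mg/kg i.p. can lose the effect. Sex is less likely, but check whether your three sleepier mice are the males. Placement can also shift with a new surgeon.

Start by comparing those changes with each mouse's night-to-night variation, since your split could easily be noise. Hand-score a few hours blind too, as new implants may not suit old settings.

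Then test the drug. After two weeks' washout, give the spring dose from a commercial injectable or a verified, fully dissolved stock, counterbalanced against vehicle with the same washout. Don't push to 10 mg/kg, where ivermectin itself can increase wake and could hide your effect. Have the spring experimenter watch, and record for four days. If the effect returns, blame preparation or delivery.

If it doesn't, confirm genotypes and save two or three mice for slice recordings with ivermectin. Perfuse the rest and map placement and both subunits against each animal's response. GFP antibodies recognise both YFP and CFP, so use native fluorescence or subunit-specific in situ probes. If coexpression is poor, pilot replacement virus in a few mice, ideally alongside leftover spring aliquots.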